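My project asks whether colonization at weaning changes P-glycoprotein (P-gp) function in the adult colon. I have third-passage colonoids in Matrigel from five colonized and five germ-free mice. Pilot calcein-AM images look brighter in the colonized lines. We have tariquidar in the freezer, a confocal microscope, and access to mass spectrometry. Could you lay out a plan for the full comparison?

The standard approach reads brighter organoids as pumping less, but it assumes equal dye activation. Colonization can strongly induce carboxylesterases together with P-gp, so fluorescence may rise despite greater efflux. Apical-in colonoids also pump into an enclosed lumen. Your pilot therefore leaves even the direction of the difference open.

Normalizing to tariquidar may not rescue it. In a simple model with rate constants h for hydrolysis, p for pumping, and d for passive escape, brightness follows h/(h + p + d), and the inhibited-to-vehicle ratio is 1 + p/(h + d). Faster hydrolysis resembles weaker pumping in both, dropping out of the ratio only when h is far below d.

1. Measure esterase and P-gp expression at your current passage, because tissue differences can fade. Measure initial calcein-AM hydrolysis per unit lysate protein. Esterase confounding is plausible but unproven, and this checks for it. Do not use the rates as divisors for your images.
2. Stain for P-gp and an apical marker such as ezrin. Grow each line on permeable inserts, and verify the barrier in both groups by electrical resistance or tracer leakage.
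3. Run the decisive assay with digoxin, which needs no activation. Dose apically in some inserts and basolaterally in others, with and without tariquidar, and sample the opposite chamber over time.
4. Calculate permeability as the linear transport rate divided by the product of membrane area and initial donor concentration. The efflux ratio is basolateral-to-apical permeability divided by apical-to-basolateral permeability. Tariquidar should bring it toward one.
5. Compare inhibitor-sensitive efflux with one value per mouse. If it disagrees with apical P-gp abundance, investigate before concluding.

If you must keep the organoids intact, image inhibitor-sensitive rhodamine 123 accumulation in the lumen relative to the epithelium. Describe the pilot only as a brightness difference that cannot distinguish hydrolysis from export.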